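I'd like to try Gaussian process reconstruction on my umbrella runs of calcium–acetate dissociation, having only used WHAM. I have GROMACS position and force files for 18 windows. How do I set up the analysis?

The usual approach is to turn each window into one measurement of the free energy slope, then fit a Gaussian process to those 18 slopes.

From each pullx file, discard equilibration, typically the first 10 to 20%, and calculate the mean distance. The slope there is approximately k times (restraint center minus mean distance), which should equal the mean of your pullf values, a handy check on signs and units. Get its standard error by block averaging, lengthening the blocks until the error levels off.

Use a package that supports derivative observations, such as GPyTorch, or write the fit in NumPy, since scikit-learn's standard regressor doesn't support them. Choose a squared exponential kernel, with one unknown noise variance shared by all slopes. Start with a length scale of 0.05 to 0.1 nm, an amplitude near 20 kJ/mol and noise near your typical block error, then optimize the marginal likelihood over all three, or sample them for more cautious error bars. The noise must cover kernel mismatch too, so expect it to exceed the block errors. Fixing it at those errors may suffice if the kernel suits your profile, but can otherwise collapse the length scale far below the window spacing and distort the curve.

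Add 2RT ln r to the resulting profile to remove the radial entropy, and zero it at large separation. For error bars, draw posterior profiles and zero each in the same way.

Compare with identically corrected WHAM results, watching for oversmoothing of the narrow bidentate and monodentate contact minima. If they blur, add stiffer windows there. Check that the barrier windows repeatedly switch coordination, because slow exchange around calcium can bias both methods equally.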